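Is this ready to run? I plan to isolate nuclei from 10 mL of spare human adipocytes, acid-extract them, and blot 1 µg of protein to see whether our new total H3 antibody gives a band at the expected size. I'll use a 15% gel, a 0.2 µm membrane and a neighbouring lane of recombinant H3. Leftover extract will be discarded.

**Best answer:** People usually worry about histones passing through the membrane, but your 0.2 µm pores are the right choice.

A less obvious issue is that you enrich before extracting, and every enrichment sacrifices some target. With adipocytes, isolating nuclei can leave a half or a third of the protein obtained by homogenizing whole cells in 0.33 M sulfuric acid. That hurts when an experiment needs most of the available material, or depends on how much comes back.

Yours needs one microgram for a yes-or-no answer. Direct extraction would give around 80–140 µg, and a third of the lower figure would still fill your lane more than twenty times. Go ahead with the nuclear preparation as written, and compare the band with your recombinant standard.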